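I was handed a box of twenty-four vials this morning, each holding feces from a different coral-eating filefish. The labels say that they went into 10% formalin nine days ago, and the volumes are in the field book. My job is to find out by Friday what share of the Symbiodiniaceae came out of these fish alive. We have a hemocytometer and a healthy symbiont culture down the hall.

Everything in these vials is dead now, which tempts me just to count intact cells. But a cell killed in the gut could look perfect, so I would probably overshoot. What helps is that Symbiodiniaceae fixed alive in this formalin strength reportedly still shut out trypan blue, while earlier casualties let it in. I can stain what I have.

That claim is not widely tested, so controls come first. Today I will heat-kill some culture and fix killed, healthy and half-and-half tubes. I want to see blue, brown and an even split. I will recheck them at nine days to match the vials' present age and call Friday's numbers provisional. Intactness is my fallback only if the controls will not separate.

Each vial gets five seconds of homogenizing in the hood, then 120 µm and 20 µm mesh. I will give 30 µL of filtrate five minutes with 20 µL of 0.4% dye. Eight counts will yield one brown/(brown + blue) value per fish.

I will label that "alive at fixation," since it establishes neither growth nor how many swallowed cells survived.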